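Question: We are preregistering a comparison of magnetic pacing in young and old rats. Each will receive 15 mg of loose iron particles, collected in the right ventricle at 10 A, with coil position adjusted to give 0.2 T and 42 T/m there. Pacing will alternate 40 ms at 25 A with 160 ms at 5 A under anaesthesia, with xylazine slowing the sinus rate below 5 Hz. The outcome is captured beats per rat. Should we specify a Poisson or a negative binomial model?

Best answer: Reviewers will ask whether larger, older chests weaken the field, but you have covered that by matching it at the ventricle.

Look instead at the resting level of your stimulus, which leaves the moving parts under load throughout. A hammer that is never lifted does little to a nail, even if the force on it rises and falls considerably. Where the response depends on speed of contact, release matters as well as peak force.

Your particles are probably acting as that hammer, with 5 A preventing the lift. The explanation is inferred, but the practical result in rats is clear enough: this waveform keeps the particles and gives almost no capture. Both groups would pile up near zero, and either model could lead you to report no age difference when neither group had received an effective stimulus.

Amend the waveform before registering. Turn the field completely off for most of every cycle, accepting that some iron will wash away. Keep the steady 10 A through injection and for 30–60 seconds afterward, then deliver square 20 A pulses for 40 ms with 160 ms at zero. Check the actual current, and use a low-coercivity core. Score synchronized beats on arterial pressure, as the pulses corrupt the ECG. Expect runs lasting seconds, with an occasional rat failing altogether, and choose your model from the spread of pilot counts obtained with the zero baseline.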